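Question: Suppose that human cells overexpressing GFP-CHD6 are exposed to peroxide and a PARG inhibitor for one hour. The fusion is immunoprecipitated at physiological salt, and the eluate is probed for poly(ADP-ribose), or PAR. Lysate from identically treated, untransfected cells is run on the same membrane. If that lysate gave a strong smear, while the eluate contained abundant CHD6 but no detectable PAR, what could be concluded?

Model answer: A failed PAR antibody is excluded by the smear. However, that smear comes from cells lacking the extra bait. An absent partner counts against binding only if the partner was available, and overproducing a stress response protein can change how much of a stress product forms.

The control thus shows that ordinary cells make PAR, but says nothing about the cells used for precipitation. Declaring CHD6 a non-binder would risk a false negative, and no conclusion about association follows.

It is known that excess CHD6 strongly reduces peroxide-induced PAR, probably by altering antioxidant defenses. PARG inhibition slows breakdown but cannot replace synthesis. Total PAR should first be compared in GFP-CHD6 and GFP-only cells, in 5 µM inhibitor with and without 1 mM peroxide. If induction is lost, extracts should be offered biotin-PAR on streptavidin beads, and the eluates blotted for GFP. Biotin-only beads, GFP alone and the known binder GFP-CHD4 serve as controls. CHD6 appearing only on PAR beads would show association, although direct binding would require purified protein.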